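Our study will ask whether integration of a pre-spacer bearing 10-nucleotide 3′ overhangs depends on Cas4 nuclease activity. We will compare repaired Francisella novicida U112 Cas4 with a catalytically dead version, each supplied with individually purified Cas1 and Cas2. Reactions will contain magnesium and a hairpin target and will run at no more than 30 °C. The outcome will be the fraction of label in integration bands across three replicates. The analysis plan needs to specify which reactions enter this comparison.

Each Cas4 variant, at 5 µM, will first spend 30 minutes alone with the pre-spacer at 18 °C. Only afterwards will we add 1 µM Cas1, 10 µM Cas2 and 150 nM target for 30 minutes at 30 °C.

Cas1 prevents Cas4 cleavage, so simultaneous mixing would leave both groups without detectable product and hide the difference. The initial incubation restores bands with active Cas4. We will reserve claims of PAM removal for sequenced junctions, and assess nuclease dependence solely from the fraction of label integrated in these staged reactions.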